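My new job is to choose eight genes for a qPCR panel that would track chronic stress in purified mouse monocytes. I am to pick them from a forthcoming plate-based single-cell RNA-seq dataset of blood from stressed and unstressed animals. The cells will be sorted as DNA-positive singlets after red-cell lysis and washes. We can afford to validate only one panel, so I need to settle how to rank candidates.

Most people would take the eight strongest differential expression hits. But haemoglobin transcripts can linger in a large minority of wells prepared this way, and if they consume more reads in one group, I could end up buying primers for an artefact. Throwing out every positive well might leave too few monocytes for a good ranking.

So I will first average log(normalised counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, well by well. I also need raw globin counts and their percentage of each library, viewed by mouse, plate and stress group. If there is hardly any, or only a few wells have it, the ordinary ranking stands.

If many wells have plenty, I will keep the convincing monocytes with enough non-globin reads and rank genes with and without the score in the model. I want both lists because nobody can promise that the adjusted one is better. The eight places will go to genes that rank well on both and show the same change in globin-free monocytes.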